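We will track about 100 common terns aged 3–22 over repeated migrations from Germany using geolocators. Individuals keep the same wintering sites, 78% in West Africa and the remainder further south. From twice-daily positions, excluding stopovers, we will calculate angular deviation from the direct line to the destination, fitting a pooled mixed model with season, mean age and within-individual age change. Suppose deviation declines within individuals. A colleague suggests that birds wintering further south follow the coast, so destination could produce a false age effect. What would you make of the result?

I picture a tern leaving Germany for southern Africa. It follows the coast, feeds along the way and rounds the bulge of West Africa, so it often points well away from its destination while knowing perfectly well where it is going. My colleague is right that it could score worse than a bird wintering in Senegal.

But next year that tern flies to the same place and meets the same coastline. Its geographical penalty is repeated, and it drops out when I compare the bird with itself. Destination could distort the mean-age term if the southern 22% differ in age. To generate the within-individual decline, birds would have to switch destinations as they aged, and these do not. Southern birds might improve at a different rate, but that would still be change within individuals.

I also wonder what the logger sees during the bird's day. It records dawn and dusk, giving positions with errors of roughly a couple of hundred kilometres, and worse latitudes near the equinoxes. If an older tern feeds less en route and covers more ground between fixes, or travels further from the equinox, its bearings will look cleaner on the same route. Excluding stopovers removes the worst case, when a stationary bird appears to move randomly. What remains would need a consistent age shift in pace or dates. That is possible, though nothing given establishes it, and I can check by adding step length and proximity to the equinox to the model.

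I would read the result as individuals migrating more directly as they age, with that check on position error, and I would reject destination as its explanation. Adding wintering region would mainly clarify the between-bird comparison. The decline is consistent with learning, although the angles alone cannot distinguish better navigation from changed choices about winds or feeding.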